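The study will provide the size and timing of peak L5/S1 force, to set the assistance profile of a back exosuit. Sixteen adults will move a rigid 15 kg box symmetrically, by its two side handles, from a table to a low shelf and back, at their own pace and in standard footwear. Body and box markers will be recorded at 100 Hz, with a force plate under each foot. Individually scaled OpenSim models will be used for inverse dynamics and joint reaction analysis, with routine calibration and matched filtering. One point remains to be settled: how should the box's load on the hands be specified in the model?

The box could be represented by adding half its mass to each hand, or by applying external forces at the handles. During free flight these are nearly equivalent, provided the forces include acceleration. Static weight alone would omit an inertial contribution that affects both the size and timing of the peak, and the box markers make that simplification unnecessary.

Equal sharing between hands is reasonable for a symmetric task, since small imbalances largely cancel in the sagittal moment. Inward squeezing on the handles is unmeasured, but the opposing forces mainly load the arms and shoulders. Rotation should also contribute little, because a rigid box kept roughly level has small angular acceleration and no shifting contents.

The more consequential issue is that the box is supported by furniture at both ends of each movement. Before it leaves the shelf, hand force rises from zero to about 147 N while the markers show virtually no motion. The reverse happens at placement. Box kinematics cannot reveal how weight is divided during these periods, and they coincide with deep trunk flexion and long reach, when L5/S1 force is likely to be near its maximum. Permanently attached mass would load the spine when the shelf is carrying it, while switching the force on at first movement would create an artificial step. Either could misplace the peak and thus the exosuit's assistance, although results on this effect differ between laboratories.

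The foot plates supply the missing information. With no other body contact, measured ground reaction minus the force needed to support and accelerate the body gives the net hand load. Errors in estimated body acceleration should be modest relative to the box's weight at this pace.

The load will therefore be applied as equal external handle forces, calculated from box mass, gravity and acceleration in flight, and from the force-plate balance during pickup and placement. Confidence in this choice is high, provided the two estimates are checked for agreement during free flight.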